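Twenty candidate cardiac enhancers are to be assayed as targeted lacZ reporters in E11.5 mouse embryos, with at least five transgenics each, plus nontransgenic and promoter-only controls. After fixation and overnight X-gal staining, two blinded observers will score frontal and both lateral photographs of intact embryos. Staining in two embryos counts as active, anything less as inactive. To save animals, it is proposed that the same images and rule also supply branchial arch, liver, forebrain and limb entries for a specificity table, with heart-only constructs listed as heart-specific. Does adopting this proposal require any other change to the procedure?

At E11.5, an embryo is small enough for overnight X-gal staining to work well, and the heart bulges beneath a thin body wall. Targeted integration limits position effects, the controls reveal endogenous and promoter-driven staining, and blinding restrains wishful scoring. Two concordant embryos out of at least five are therefore reasonable evidence of cardiac activity.

The specificity table makes a different demand, because a heart-specific label rests on the negative entries. Each of those is meaningful only if staining would have been seen had it been present. The branchial arches and limb buds project from the surface, and the forebrain lies under thin tissue, so frontal and bilateral views should cover all three adequately.

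The liver is less accessible. It is dense, colored by blood, situated just below the heart and partly screened by the forelimbs and curled tail. Strong staining may show through, but weak or deep staining could be missed or attributed to an intensely blue heart next to it. Additional embryos and a second observer would share the same obstructed view. Neither control would expose the problem, since neither demonstrates that a positive liver can be detected. An enhancer active in both organs could thus be listed as heart-specific.

Sectioning after staining would improve visibility, although it would leave open whether substrate had reached the center of the organ. Exposing the tissue beforehand addresses both risks and uses no additional animals.

The threshold also matters more for negatives. A construct that stains two hearts and one limb would be declared specific on a difference of one embryo. That limb might be ectopic, but failure to establish activity is weak evidence of inactivity.

The proposal should be adopted with two changes. After fixation, remove and bisect each liver, including those of controls, stain it alongside its embryo, and score the cut faces. Then record any noncardiac staining seen in only one embryo as equivocal, withholding the heart-specific label from that construct. The planned views can supply the other entries.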